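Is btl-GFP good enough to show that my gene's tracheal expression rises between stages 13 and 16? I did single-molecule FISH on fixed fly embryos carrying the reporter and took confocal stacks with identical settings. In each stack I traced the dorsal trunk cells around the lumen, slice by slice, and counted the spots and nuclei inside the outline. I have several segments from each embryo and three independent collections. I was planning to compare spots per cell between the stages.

**Best answer:** Yes, your plan is sound. The btl enhancer causes trouble when fluorescence alone decides which cells enter a sample, as happens when whole embryos are dissociated and sorted. Its activity in amnioserosa, lateral ectoderm, endoderm and midline then puts those tissues' RNA into a supposedly tracheal profile.

You traced the dorsal trunk in intact embryos, so shape and position determined what was counted. A green amnioserosa cell lies outside your outline and contributes no spots. This is the kind of imaging for which btl is well suited, and you need no additional enhancer or midline correction.

Go ahead and divide spots by nuclei within each outline, using the same spot-detection criteria throughout and comparing equivalent segments. Average the segments to get one value per embryo, since segments from one animal are not independent. Compare the stages with collection included as a blocking factor, plot the individual embryos, and give the difference with its confidence interval. You can describe any increase as occurring in the tracheal dorsal trunk.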